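A competition pull-down is meant to reveal compounds that stop one protein from capturing another on beads. Some inhibitors, called molecular tweezers, stick to the beads themselves and are missed, possibly because too little stays dissolved. Beads without the capturing protein expose the sticking. Any support may thus join in the binding that it is supposed only to display.

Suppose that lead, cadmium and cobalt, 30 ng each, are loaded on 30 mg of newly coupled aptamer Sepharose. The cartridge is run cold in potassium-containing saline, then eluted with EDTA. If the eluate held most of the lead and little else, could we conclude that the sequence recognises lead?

Retention is again being assigned to one component of a solid, although abundant weak sites elsewhere can add up to a firm hold. Lead takes the tweezers' place, and the backbone and Sepharose that of the beads. Here the error flatters the reagent: such saline can reject cadmium and cobalt while leaving lead on unrelated DNA. Recognition would remain unproven.

Excluding competitors is insufficient, because the medium must also stop sequence-independent retention. Repeat the extraction beside a poly-T cartridge, loading at 4 °C in 5 mM MgCl₂ alone, pH 6.0, and washing with 5 mL. Claim recognition if the competitors largely disappear and lead recovery is near 80% on aptamer but only 10% on poly-T.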